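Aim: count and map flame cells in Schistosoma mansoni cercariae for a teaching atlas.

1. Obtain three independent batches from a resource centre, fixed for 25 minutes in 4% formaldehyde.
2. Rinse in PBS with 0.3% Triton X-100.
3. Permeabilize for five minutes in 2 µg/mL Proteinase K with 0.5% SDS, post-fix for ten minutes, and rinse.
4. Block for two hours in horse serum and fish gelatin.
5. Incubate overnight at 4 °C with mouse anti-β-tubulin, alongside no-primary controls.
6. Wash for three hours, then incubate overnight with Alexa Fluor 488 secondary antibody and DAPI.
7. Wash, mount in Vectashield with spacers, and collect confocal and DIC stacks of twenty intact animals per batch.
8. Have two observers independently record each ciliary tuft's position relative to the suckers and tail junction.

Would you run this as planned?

Each flame cell will be represented by its bundle of cilia, so the count depends on that bundle being preserved, reached by antibody and correctly recognized. Ciliary microtubules are stable, and 25 minutes in formaldehyde should adequately fix an animal this small. Cercariae readily lose their tails during handling, which would remove the flame cells near the tail base, but imaging only intact animals prevents that undercount.

The glycocalyx and tegument could exclude antibody, while excessive digestion could destroy the target. Here, detergent and Proteinase K provide access, and the digestion is brief, dilute and followed by fixation. Surface structures are more exposed to damage than internal tufts. Overnight incubations should be ample for a body only a few tens of micrometres thick, as a rough estimate.

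The antibody will also bind tubulin elsewhere, including nerves, sensory endings and ciliated stretches of the excretory ducts. No-primary controls cannot identify this genuine staining, although they will reveal gland autofluorescence and secondary antibody trapping. However, nerves form continuous strands, and sensory cilia are small and superficial, whereas flame cells have compact, tapering internal tufts. Duct cilia are the closest mimic, but form more slender patches along the collecting tubes. Confocal stacks, DIC anatomy, neighbouring nuclei and bilateral positions give reasonable grounds for telling them apart, so another marker is not essential for a teaching atlas.

Finally, tufts could merge in projection or shift under compression. Optical sections separate overlapping structures, and spacers preserve depth. Contraction changes absolute distances, but mapping against the suckers and tail junction retains the anatomical arrangement. An occasional faint tuft should stand out as a gap in a paired pattern repeated across sixty animals, rather than becoming part of the accepted map.

The protocol should be run as planned. There is a small residual risk of missing a tuft or misreading a duct patch, but neither appears to justify altering the procedure. Confidence is fairly high that it will yield a dependable teaching map.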